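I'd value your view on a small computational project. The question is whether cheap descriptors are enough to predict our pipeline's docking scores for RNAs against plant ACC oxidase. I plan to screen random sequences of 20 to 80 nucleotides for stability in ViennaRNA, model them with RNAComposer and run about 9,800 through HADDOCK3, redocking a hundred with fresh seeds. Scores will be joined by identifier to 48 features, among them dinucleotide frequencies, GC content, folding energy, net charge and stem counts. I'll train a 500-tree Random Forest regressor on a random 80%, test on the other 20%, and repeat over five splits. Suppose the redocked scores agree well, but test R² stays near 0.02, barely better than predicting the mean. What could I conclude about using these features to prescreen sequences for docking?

A HADDOCK score is a weighted sum of interface terms, mainly van der Waals, electrostatic and desolvation energies, so it depends on how a particular three-dimensional model sits against the protein. Your descriptors summarise composition and secondary structure, and the forest can only succeed if those summaries carry information about that fit.

My first thought on seeing an R² of 0.02 would be that the scores might be mostly sampling noise, which nothing could predict. But that would make fresh seeds give quite different scores, and your hundred redocks agree well. Joining by identifier guards against scrambled rows. Could there be too little data? About 7,800 training sequences is plenty for 48 features, and a 500-tree forest should pick up any sizeable trend or simple interaction without much tuning. With nearly 2,000 test sequences and the same result over five splits, it isn't an unlucky partition either.

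So I'd take the negative result at face value. These features, with this model, explain only about 2% of the variance in a reproducible docking score, and they aren't a useful prescreen for stability-filtered random RNAs of 20 to 80 nucleotides against this target. That corresponds to a correlation of roughly 0.14, so any cut deep enough to save much computing would discard good scorers nearly as readily as poor ones. For this pipeline, I'd keep docking the candidates directly.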